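An RNA chemist would naturally assume that a capture tag does nothing until capture. Built into a probe that crosslinks a drug to its targets, however, it can bring down enough unrelated RNA to conceal them, probably through weak binding.

A protein engineer might assume that loops which accept small dyes will accept fluorescent proteins. Such insertions can ruin a hinged sensor, probably by disturbing folding or closure. Both labels take part in the events they should merely report.

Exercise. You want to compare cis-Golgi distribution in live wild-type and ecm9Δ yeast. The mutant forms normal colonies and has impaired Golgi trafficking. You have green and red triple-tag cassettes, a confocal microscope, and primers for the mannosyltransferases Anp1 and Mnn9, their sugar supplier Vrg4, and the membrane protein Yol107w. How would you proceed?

Solution. Any choice adds bulk, which can impede the carrier, so ask whose work the cell can least spare. Anp1 and Mnn9 resemble the hinged protein: tagging probably reduces their function, and this mutant may then be unobtainable. Beyond the analogy, both are known to be depleted from its Golgi, so surviving fusions could falsely suggest lost cisternae.

Reject both despite the normal colonies, and reject Vrg4 because it serves the same pathway. Choose Yol107w with C-terminal 3×EGFP, an independent marker that ecm9Δ already tolerates. Transform the strains side by side, establish its compartment using red Anp1 in the wild type, and compare it with late-Golgi Sec7 in both.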